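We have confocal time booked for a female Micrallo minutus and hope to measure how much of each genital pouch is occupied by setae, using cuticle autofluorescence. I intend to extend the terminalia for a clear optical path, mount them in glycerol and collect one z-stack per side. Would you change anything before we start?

Image both pouches while the terminalia are retracted, starting with ordinary photographs before mounting. A packed pouch loses most of its loose setae on extension, so your planned stacks would measure only the remainder. Handling or flowing liquid could free them, though pressure from extension is the stronger candidate. Repeat the same view after transfer to glycerol and after extension to see when they leave. Try recovering the escaped setae, each side separately, for comparison with both sexes. Estimate filling from the earliest retracted images, and use the extended stacks for anatomy.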